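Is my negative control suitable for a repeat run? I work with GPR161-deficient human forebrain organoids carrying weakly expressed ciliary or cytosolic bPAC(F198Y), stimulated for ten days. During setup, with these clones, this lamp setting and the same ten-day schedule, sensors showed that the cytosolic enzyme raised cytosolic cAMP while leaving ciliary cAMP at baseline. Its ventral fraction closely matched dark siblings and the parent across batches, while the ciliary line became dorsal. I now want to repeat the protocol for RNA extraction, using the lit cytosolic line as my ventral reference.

Yes, it is suitable. The time to worry is when a strongly expressed cytosolic cyclase is illuminated for long periods and simply assumed to be inert. Sustained cAMP can then dorsalise GPR161 mutants much as ciliary bPAC or forskolin does. You have already demonstrated compartment specificity, in both cAMP and cell fate, using the very clones, dose and duration you will use again. Keep those settings, include your usual dark siblings, and extract RNA with the lit cytosolic line as the ventral reference. Revisit the question only if you increase expression, light or duration.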